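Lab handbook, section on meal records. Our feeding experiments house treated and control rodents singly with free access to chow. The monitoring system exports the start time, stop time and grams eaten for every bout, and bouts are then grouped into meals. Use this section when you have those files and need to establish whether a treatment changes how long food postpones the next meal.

1. Reconstruct gut fullness, because animals often eat again before emptying, making meal size a poor guide. Start at zero after a long pause. At each meal, calculate new fullness = max(0, √(previous fullness) − k × gap/2)² + grams, where gap is the time since eating stopped.

2. Share one k across groups so that their scales match. If x₀ grams clear in time T, k = 2√x₀/T. Otherwise, choose the k that best predicts held-out control intervals.

3. Pair each complete interval with fullness at its start. Analyse light and dark separately, since phase can outweigh treatment, but carry fullness across the boundary.

4. Fit `interval ~ fullness * group + (1 | animal)`, and compare slopes and intervals at matched fullness. The intercept estimates baseline waiting and the slope estimates delay per gram. Dividing interval by meal size confuses these and flatters small meals.

5. Check the line against a moving average, and repeat at 0.5 and 1.5 times k, because fullness is only modelled. Slower emptying can mimic greater sensitivity, so distinguishing them requires measuring emptying.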